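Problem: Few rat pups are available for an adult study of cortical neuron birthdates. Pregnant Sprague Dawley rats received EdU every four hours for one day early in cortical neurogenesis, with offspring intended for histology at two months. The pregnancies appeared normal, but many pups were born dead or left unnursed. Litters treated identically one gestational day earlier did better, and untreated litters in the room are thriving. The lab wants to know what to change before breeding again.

Likely cause: The injection series exceeds what this stage tolerates. Close spacing protects against missed S phases, but when offspring must be reared, perinatal loss can become limiting first. Success a day earlier does not clear the schedule.

Remedy: Reduce the number of injections and spread them out. Pilot four doses six hours apart without raising the amount per dose, and use separate dams for each 24-hour window. Record stillbirths and abandonment through nursing, and widen the spacing again if losses stay heavy. Do not rely on smaller doses at the old frequency, because drug toxicity and handling stress have not been disentangled.

Limits: This starting point comes from ICR mice, where four doses of 15 mg/kg at E11.5–E12.5 permit rearing and give around five times single-pulse labeling. Neither the dose nor the dates can be assumed to hold in rats.

Verification: Once litters survive, compare labeled cell density at birth with a one-injection control. In adults, divide EdU/NeuN double-positive cells by all NeuN-positive cells in the target layer at several rostrocaudal levels.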